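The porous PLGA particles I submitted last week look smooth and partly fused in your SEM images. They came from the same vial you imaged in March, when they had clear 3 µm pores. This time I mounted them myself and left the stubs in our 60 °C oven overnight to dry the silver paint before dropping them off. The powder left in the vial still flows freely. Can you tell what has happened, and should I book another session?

The oven almost certainly did it. PLGA has a glass transition at around 40 to 50 °C, so a night at 60 °C lets it soften and flow, closing the pores and fusing particles where they touch. Those stubs can't be rescued, but the free-flowing powder suggests that your stock is fine.

Yes, book a short session with a fresh mount. Let the vial reach room temperature before opening it, sprinkle a little powder onto a double-sided carbon tab and blow off the loose particles. You don't need silver paint, and its solvent can attack PLGA. If you want some for grounding, put a dab at the stub's edge and let it dry at room temperature before adding the powder.

Ask for sputter coating in short bursts at low current and imaging at 2 to 5 kV, since both the coater and the beam can heat the particles. Bring an oven-dried stub and your March images for comparison.

Before booking, you can compare fresh powder with some from an old stub under a light microscope. Porous particles usually look dark and grainy in transmitted light, while collapsed ones look clearer. If the unheated powder also proves smooth by SEM, suspect warm or humid storage, and keep future batches desiccated at −20 °C.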